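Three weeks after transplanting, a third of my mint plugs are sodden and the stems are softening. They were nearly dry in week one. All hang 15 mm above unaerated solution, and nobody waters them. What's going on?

Most likely the roots have bridged the gap and are wicking solution into the plugs, which would explain why they started dry. Even a few roots clinging together can draw water up the channels between them, so plugs with a bundle can be soaked while their neighbours stay drier.

Look for a wet rope of roots or trailing fibres under the sodden ones, and compare with the dry ones. Do this in place, since lifting makes roots cling together. To confirm it, gently part a few bundles and see whether those plugs dry. Check the real gap too, since a sagging lid or tilted tank could dip a third of them, in which case they'll be clustered. Condensation is less likely, but shows as drops running from the lid into the cups.

Lower the solution to leave 40 to 50 mm, keeping the lower roots submerged, and don't refill above that, as it drowns the roots that supply air. Level and brace the lid, and shade the tank if it's dripping. If plugs haven't begun drying in three days, replace the loose medium with clay pebbles, leaving the stem bases clear.

Softening suggests rot has started, possibly Pythium. Remove mushy plants, and if roots are brown and slimy, clean the tank, replace the solution and add an airstone. Healthy tips will root in one to two weeks, and foam collars avoid the wet plug altogether.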